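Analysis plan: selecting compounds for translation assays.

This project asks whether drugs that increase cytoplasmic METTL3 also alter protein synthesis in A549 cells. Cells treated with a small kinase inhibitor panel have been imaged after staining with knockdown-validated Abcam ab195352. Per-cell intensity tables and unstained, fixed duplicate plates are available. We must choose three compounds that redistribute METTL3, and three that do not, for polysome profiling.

**Basis for selection.** Compounds will be ranked from the duplicate plates after staining with Proteintech 15073-1-AP. The existing tables will inform nuclear intensity only, because ab195352 largely fails to stain cytoplasmic METTL3. Passing a knockdown test does not exclude this failure. An active compound could appear inert and enter the negative group, undermining the translation comparison. No correction factor is available.

**Assay qualification.** The following work will precede ranking.

1. The Proteintech antibody will be titrated on spare control and METTL3-depleted cells for the best separation in both compartments.
2. A candidate positive control will receive 5 mM aspirin plus 3 mM nicotinamide for 24 hours. This condition comes from breast cancer cells, so its effect in A549 must be verified.
3. Parallel cultures from each condition will provide whole-cell, nuclear and cytoplasmic lysates for blots of METTL3 and purity markers. Either antibody is acceptable here, since ab195352 detects both pools after denaturation.
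4. Where practical, depleted cells expressing tagged METTL3 will be fixed like the plates. Anti-tag and anti-METTL3 signals must show the same shift.

Qualification will be repeated for each lot, as support for the antibody choice comes from a single laboratory.

**Scoring.** After cytoplasmic detection is confirmed, each cell will be scored as (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background). Ratios and both component intensities will be summarized by well and compared with vehicle.

**Decision rules.** A redistributing compound must lower the ratio, raise cytoplasmic staining and show the same direction of change by fractionation. Negative compounds must be unchanged by both methods. Flat cytoplasmic staining despite a gain in clean fractions will trigger an antibody review, as will nuclear dimming alone with stable total protein. If staining cannot be qualified, fractionation blots will determine which compounds proceed.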